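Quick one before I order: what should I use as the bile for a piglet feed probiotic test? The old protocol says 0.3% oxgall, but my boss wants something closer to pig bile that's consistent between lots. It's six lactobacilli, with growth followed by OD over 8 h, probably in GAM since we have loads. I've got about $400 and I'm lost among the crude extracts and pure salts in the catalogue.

I'd buy one bottle of porcine bile extract, enough for the whole project, plus a little sodium glycochenodeoxycholate (GCDCA). The extract supplies the hyocholic and hyodeoxycholic conjugates that oxgall essentially lacks. It does vary between lots, so GCDCA, a major pig bile salt, gives you a reproducible reference. Both should fit within $400 at microplate scale, but check prices.

Run the extract at 0, 0.1, 0.3 and 0.5%, and GCDCA at 0.5, 1 and 2 mM. Include 0.3% oxgall once to link to your old results.

The alternatives depend on your boss's priority:

- If consistency is essential, use a fixed blend of GCDCA, glycohyodeoxycholate and taurochenodeoxycholate. Get a quote first, as the pig-specific salts can swallow your budget.
- If realism matters most, pool abattoir gallbladder bile and freeze aliquots, accepting that you can't reorder that batch.

GAM is a sensible medium because its low sugar limits acidification, which precipitates glycine conjugates. Check that all six strains grow well in it within 8 hours, and add 0.1% Tween 80 throughout if they struggle.

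Porcine extract is often cloudy, so spin and filter the stock, and run uninoculated blanks at every dose. Express growth relative to each strain's bile-free control, and confirm your best strains by plate counts, since precipitate formed during growth can inflate OD.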